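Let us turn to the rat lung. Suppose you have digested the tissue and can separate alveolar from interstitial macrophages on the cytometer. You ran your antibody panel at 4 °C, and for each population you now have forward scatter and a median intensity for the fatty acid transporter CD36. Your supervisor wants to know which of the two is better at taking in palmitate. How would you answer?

Most people pick the larger, brighter population, but that treats a chilled cell surface as a picture of the working cell. In the naive mouse peritoneum, this reasoning gets the answer backwards. Small MHCII+CD206+ macrophages look dimmer for CD36 than the big F4/80-high residents, yet they accumulate more of the fluorescent palmitate analogue BODIPY C16. Give MHCII-high cells 20 minutes at body temperature and their surface CD36 rises, possibly from an internal store.

So what should you trust? Intracellular CPT1A, mitochondrial potential, and Cd36 and Pparg transcripts all favor the right peritoneal subset. Look at those in your rat cells, and doubt the surface stain if they contradict it.

We cannot assume that lung behaves like peritoneum, so then you test it. Incubate the cells with 5 µM BODIPY C16 in albumin-containing medium for 20 minutes at 37 °C, wash cold, and compare the populations rat by rat. Also stain CD36 on warmed and chilled aliquots. Subtract background and divide warm by cold for each population. Anything above one suggests that your original panel missed available receptor.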